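The medium that cells have just left can govern how they perform in the next one. Human stem cells, for example, can convert less completely into blood vessel progenitors after growth in mTeSR1 medium than after growth in E8, despite identical induction. Extra growth factor does not close the gap, and the cause is unknown. Standardizing the final step leaves earlier differences intact.

**Worked case**

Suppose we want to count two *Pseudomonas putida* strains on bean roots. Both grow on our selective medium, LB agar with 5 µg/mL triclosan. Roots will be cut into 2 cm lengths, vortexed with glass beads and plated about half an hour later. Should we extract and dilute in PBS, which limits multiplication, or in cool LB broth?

Either choice gives the cells a spell in a liquid before their test, and a state acquired there may persist. The extraction liquid matches the stem cells' maintenance medium, and selective growth matches conversion. Since deprivation usually lowers performance, buffer could produce an undercount and make a good root colonizer look poor.

In the related *P. aeruginosa*, about 30 minutes in PBS can sharply reduce colony formation on LB-triclosan while leaving cells viable. The unexplained loss varies with strain and apparently with plating density. For *P. putida* this is only a suspicion, but it favours LB for every wash and dilution, with quick, cool handling to limit growth. Check first by holding each strain in both liquids for the real processing time, then plating on plain and triclosan LB. Use three independent cultures, and adopt LB if its selective-to-plain count ratio is near one.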